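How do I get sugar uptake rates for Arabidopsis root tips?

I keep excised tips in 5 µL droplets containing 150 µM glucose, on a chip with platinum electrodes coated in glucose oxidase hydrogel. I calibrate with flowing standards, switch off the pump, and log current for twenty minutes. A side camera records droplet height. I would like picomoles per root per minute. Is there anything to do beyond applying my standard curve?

Yes. Your electrode responds to hydrogen peroxide made by the enzyme. The standards had flow to carry that away, whereas a stationary droplet can retain it for hours. Current may even climb while glucose drops, so your curve could badly understate uptake.

Find out first whether your chip is affected, since some show little interference. Put an enzyme-free, hydrogel-coated electrode in every droplet, include rootless droplets, and record at your intended volume, concentration, and duration. Keep the standard curve if enzyme-free current is minor beside the glucose signal and rootless droplets read correctly once evaporation is counted. If peroxide is substantial, do this:

1. Calibrate before and after each run, because peroxide damages the enzyme.
2. Record until the slow decay is evident, usually for hours. Twenty minutes is unlikely to resolve two exponentials.
3. Stop the pump on a peroxide-only solution and fit its decay to get the clearance constant, kP.
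4. Convert heights to volumes and fit V = V0 − Et, where E is the evaporation rate. Calculate y = I·V/V0 from background-subtracted current I.
5. Treat y as proportional to peroxide amount p, produced from glucose amount g. The balances dg/dt = −kg and dp/dt = kE·g − kP·p give y = a·exp(−kP·t) + c·exp(−kt). Fit this, using your measured kP to recognize the peroxide term.
6. Remove the enzyme's consumption with kS = k − kE. For a thin coating collecting half its peroxide, kE ≈ S/(F·V0), where S is your slope and F is Faraday's constant.
7. Calculate glucose as C = C0·exp(−kt)·V0/V. Uptake is kS·C·V, divided by the number of tips.

The model assumes good mixing, a linear sensor, and first-order uptake, and it ignores peroxide breakdown by the roots. Support for it is thin and does not come from plants, so confirm your rates by assaying collected droplets.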